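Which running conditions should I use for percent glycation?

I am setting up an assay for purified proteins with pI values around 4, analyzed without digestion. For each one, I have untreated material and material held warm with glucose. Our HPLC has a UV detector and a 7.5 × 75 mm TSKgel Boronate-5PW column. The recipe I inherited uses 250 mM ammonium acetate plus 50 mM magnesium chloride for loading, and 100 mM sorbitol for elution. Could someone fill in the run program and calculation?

The choice that matters most is your loading salt, and I would reduce it. Adding plenty looks logical when both protein and ligand are negative, but it can hold unglycated protein on the column. The detector cannot tell the difference, so even untreated material may look heavily glycated.

1. Clean up both materials by size exclusion to get rid of sugars and small UV absorbers.
2. Make buffer A with 7.71 g/L ammonium acetate (100 mM), brought to pH 8.6 with sodium hydroxide. Leave out magnesium and all other salts.
3. Make buffer B the same way, including 72.9 g/L sorbitol (400 mM). Your 100 mM eluent risks leaving protein behind, which biases the answer downward.
4. At 40 °C and 0.8 mL/min, run A for 6 minutes, B for 10, and 100 mM acetic acid for 5. Re-equilibrate in A.
5. Inject untreated and warmed material repeatedly at ammonium acetate levels on either side of 100 mM. Keep the level at which the untreated protein binds least and the areas remain reproducible. Going too low can make them erratic.
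6. Raise the sorbitol to verify that the eluted area has reached a plateau.
7. From blank-subtracted traces at 280 nm, calculate eluted area / (eluted area + flow-through area). Quote this apparent fraction for both materials.
8. Measure intact masses in both peaks. Less salt also means less binding of the warmed sample, so look for glucose adducts (+162 Da each) in the flow-through. Consider adding salt back only if a substantial amount escapes. Look for unglycated species in the eluate as well, since a stress product such as a −18 Da variant can bind, and subtracting the untreated value will not fix that.

These numbers were developed for a single fungal enzyme on this column type, so repeat step 5 for each of your proteins.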